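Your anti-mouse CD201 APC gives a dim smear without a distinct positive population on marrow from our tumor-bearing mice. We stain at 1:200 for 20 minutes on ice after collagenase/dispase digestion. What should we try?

I'd drop the digestion first, since dispase and proteases in collagenase can strip surface epitopes. Flush or crush the bones in cold PBS with 2% serum. To check, compare digested and undigested femurs from one healthy and one tumor-bearing mouse. Loss only after digestion implicates the enzymes, while weak staining only in the tumor-bearing mouse suggests inflammatory downregulation, shedding or dilution by expanded myeloid cells. G-CSF lowers CD201 on HSCs acutely, so a tumor that secretes it might do the same.

If all four look dim, titrate from 1:50 to 1:400, staining for 30 to 45 minutes on ice with Fc block and a viability dye. PE may improve separation.

Judge CD201 within live LSK CD150⁺CD48⁻ cells against a fluorescence-minus-one control, because even good staining looks like a smear in whole marrow. If it stays unresolved or is lower with tumors, rely on SLAM gating and report CD201 separately, remembering that inflammation can raise Sca-1.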